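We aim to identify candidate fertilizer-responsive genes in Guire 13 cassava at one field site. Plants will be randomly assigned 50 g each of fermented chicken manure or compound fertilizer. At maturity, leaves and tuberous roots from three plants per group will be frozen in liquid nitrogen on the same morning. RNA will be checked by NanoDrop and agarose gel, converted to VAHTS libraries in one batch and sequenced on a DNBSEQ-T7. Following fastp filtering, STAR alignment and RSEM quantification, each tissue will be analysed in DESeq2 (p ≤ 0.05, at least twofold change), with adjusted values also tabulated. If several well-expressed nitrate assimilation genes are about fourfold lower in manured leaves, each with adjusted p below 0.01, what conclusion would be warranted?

Your two groups share a site, harvest morning and library batch, and random assignment guards against systematic soil differences. One thing that might not cancel is sampling time, because nitrate assimilation transcripts change through the morning. To produce a fourfold difference, however, the groups would probably need to be collected well apart or under quite different light. With only six plants that is unlikely, and alternating groups while taking equivalent leaves takes care of it.

The unadjusted p threshold will admit false positives to your overall list, but that matters little for these genes. They are well expressed, change substantially, pass correction at 0.01 and move together in a relevant pathway.

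The difference that certainly remains is nutrient supply. Fifty grams of manure typically contains roughly 1 to 2 g of nitrogen, much of it slowly released, against roughly 7 to 8 g in a common compound formulation. That could readily explain the result. It is part of the treatments you are comparing, so it doesn't undermine a search for fertilizer-responsive candidates, although it prevents attributing the response specifically to organic versus mineral fertilizer.

You would be warranted in reporting these as candidate fertilizer-responsive genes, expressed about fourfold lower in mature Guire 13 leaves under manure than under compound fertilizer, at these doses and this site. The pattern is consistent with lower nitrate supply or signalling, though it doesn't measure assimilation itself. Keep the wording relative, since without unfertilized plants you cannot say whether manure lowered expression or compound fertilizer raised it.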